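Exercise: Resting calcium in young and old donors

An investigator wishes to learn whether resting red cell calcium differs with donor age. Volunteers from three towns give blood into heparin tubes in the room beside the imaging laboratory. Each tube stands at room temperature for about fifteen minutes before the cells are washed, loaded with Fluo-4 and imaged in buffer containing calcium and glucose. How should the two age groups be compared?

Compare them directly, using each donor's background-corrected fluorescence as one observation, with identical loading and imaging settings. Warm heparin blood can read falsely high after a day or more in transit, as cells deplete their fuel and become leaky to calcium. Such journeys call for citrate-phosphate-dextrose-adenine tubes at 4°C. These samples wait only fifteen minutes, far too little time to exhaust their glucose, so heparin is suitable. Findings on storage vary among laboratories, so check stored against fresh aliquots if a long delay is ever introduced.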